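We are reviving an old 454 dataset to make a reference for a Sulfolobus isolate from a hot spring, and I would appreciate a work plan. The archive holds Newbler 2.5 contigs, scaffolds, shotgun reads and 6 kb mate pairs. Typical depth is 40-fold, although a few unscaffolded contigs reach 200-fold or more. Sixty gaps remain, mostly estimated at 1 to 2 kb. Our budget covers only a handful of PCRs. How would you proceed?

Fill the gaps from your existing contigs using local overlaps, and let the unique flank win wherever a repeat's tip disagrees with it. A 200-fold contig represents about five copies in your data. Its end may extend into the DNA beside just one copy, so a strict end-to-end merger could refuse the other four placements. Simple concatenation also fails, because Newbler neighbours may share hundreds of bases.

Begin by extracting 1,000 bases from either side of each gap. Query all contigs on both strands with BLASTN, initially requiring an E-value below 1e-10 and over 95% identity across the aligned portion. These cutoffs have not been optimised.

Retain hits that point into the gap in the right orientation, including those with overhanging repeat tips. View these yourself, as there is no established limit on tip length. Finding the same tip beside another gap supports the placement. Continue searching from each new contig until you reach the opposite side, and let a repeat serve several gaps.

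Next comes the essential edit. Align each path and delete the conflicting repeat tips before calling a consensus, using each overlap once. An untrimmed tip would transplant sequence from elsewhere in the chromosome.

When the flanks also join directly, evaluate the version containing the element first. A target-site duplication can mimic a direct join, and mapping may not reveal the error.

Then check lengths against the mate-pair estimates. A shortfall of one repeat suggests a tandem, so map to two copies separated by 50 Ns. Properly spaced spanning pairs establish a tandem somewhere, without locating it. An excess may mean only one strain carries the insertion, so look for clipped reads from the empty site. Preserve similar contigs with partial depth as separate variants, whose strain assignment needs more data.

Finally, remap the pairs, review joins under roughly fivefold depth, and polish repeat interiors with long-insert pairs anchored in unique DNA. Spend your PCRs on what remains, such as unsequenced stretches, ribosomal operons and long short-repeat arrays.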